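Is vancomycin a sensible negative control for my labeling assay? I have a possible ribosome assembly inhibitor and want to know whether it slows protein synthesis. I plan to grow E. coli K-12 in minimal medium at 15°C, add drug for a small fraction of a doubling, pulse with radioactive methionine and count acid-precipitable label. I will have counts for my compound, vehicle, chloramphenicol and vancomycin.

Yes, keep it. Vancomycin does cause trouble in a neighboring experiment, the sucrose gradient. In E. coli in LB at 15°C, twice the minimum inhibitory concentration (MIC) gives an unexplained particle near 40S after about one untreated doubling. The evidence covers only that condition, but real 50S precursors sediment in the same place, so the drug can't be assumed to give a clean profile.

You, however, are counting methionine incorporation over a short exposure in minimal medium. Vancomycin spares bulk translation in that setting, and your answer doesn't depend on identifying any particle. Run the assay in the ordinary way.

1. Measure the MICs and the doubling time in your medium at 15°C, so that your doses are comparable and you know the exposure is brief.
2. Split one growing culture among the four treatments. Match the solvent concentration, exposure time and MIC multiples.
3. Give every sample the same methionine pulse. Precipitate with acid, wash away free label and count.
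4. Subtract background, adjust for the amount of cells, and divide each result by the vehicle result.
5. Check that chloramphenicol lowers incorporation and that vancomycin stays close to vehicle. Then read your compound against those two.

A fall in counts means that your compound reduces bulk protein labeling under these conditions. Unchanged counts mean that it spares bulk translation, which is one part of a case for direct assembly inhibition. That larger claim would also need intact cell-free translation and ribosomal protein synthesis, along with time-matched gradient controls and evidence on the particle's composition and fate after washout.

For the question you are asking now, go ahead with vancomycin as your negative control.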